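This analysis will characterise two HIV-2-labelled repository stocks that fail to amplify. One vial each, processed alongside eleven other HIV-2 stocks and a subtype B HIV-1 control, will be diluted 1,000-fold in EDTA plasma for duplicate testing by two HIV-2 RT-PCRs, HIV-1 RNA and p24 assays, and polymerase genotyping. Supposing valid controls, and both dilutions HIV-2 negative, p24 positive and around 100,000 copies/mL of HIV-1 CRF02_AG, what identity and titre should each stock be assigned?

The RT-PCRs are type-specific, p24 provides independent evidence of viral protein, and the polymerase sequence identifies the lineage. Negative HIV-2 reactions alone could reflect primer mismatch, but abundant HIV-1 RNA with a matching antigen result and genotype positively identifies the virus. The measured concentration is multiplied by 1,000 to recover that of the stock.

A mix-up during testing would require a source of CRF02_AG. The only HIV-1 control is subtype B, and exchanging tubes with the other HIV-2 stocks would give an HIV-2 signal. Contaminated diluent would affect the other samples too, and stray amplicon would not produce p24. Handling in this run therefore does not plausibly explain the result, and the identity can be attributed to the vials supplied.

Each stock will be recorded as HIV-1 CRF02_AG, mislabelled as HIV-2, at approximately 10^8 RNA copies/mL undiluted, with no HIV-2 RNA detected. Both will be removed from the HIV-2 panel, and the repository will be notified with their lot numbers.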